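When you electroform giant unilamellar vesicles (GUVs) from fusogenic DOPE/DOTAP/head-labeled TopFluor-DOPE (1:1:0.1 molar) on ITO in sucrose, the standard DOPC protocol gives no GUVs. Adding plasma cleaning and a stronger, faster field gives only a few multivesicular objects that do not sediment. Cooling to 3 ± 1 °C makes GUVs form, and a further rise in AC amplitude with three hours of swelling gives enough to work with.

Why cooling works is not established. In concentrated suspensions, dye-free DOPE/DOTAP stays lamellar when warmed, whereas about 5 mol% aromatic dye promotes nonlamellar structures, mainly above room temperature and to a degree that varies between preparations. Such structures might connect bilayers and block swelling, but cooling could instead act on electrode reactions or film hydration. Choose the temperature by GUV yield, because a lamellar NMR spectrum is not an established predictor of swelling.

One way to handle the preparation is to spread 15 µL of roughly 1 mg/mL lipid on nitrogen-plasma-cleaned ITO slides, dry under vacuum for 15 minutes, assemble with a 1 mm spacer, fill with 150 mM sucrose, and use a higher frequency than for DOPC. After cold swelling, transfer into osmotically matched glucose over glass coated with 1 mg/mL avidin for 10 minutes, and allow 30 minutes of settling at 20 °C. Expect bright domains and no visible thermal fluctuations. Neither means the preparation failed. The domains are ring-like with the head label, round and fluid with DiI, and few and faint with chain-labeled TopFluor.

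The usual uncooled protocol remains right for DOPC with about 1 mol% dye, and fusogenic GUVs can be imaged at room temperature once formed.

DiI and chain-labeled TopFluor versions also form GUVs, and starting them cold is a sensible default, though their need for cooling is not established. For other related mixtures, including dye-free or lightly labeled DOPE/DOTAP and DOPC/DOTAP, swell at room temperature and at about 3 °C with identical slides, field and duration, then count sedimented GUVs. Keep cooling if it does better, and skip it if room temperature does as well. If both fail, first try a higher amplitude in the cold.

For DOPE/DOTAP with about 5 mol% head-labeled TopFluor-DOPE, cool from the first run. Hold the chamber at 3 ± 1 °C, swell for three hours, and step the amplitude upward between runs until the yield is sufficient.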